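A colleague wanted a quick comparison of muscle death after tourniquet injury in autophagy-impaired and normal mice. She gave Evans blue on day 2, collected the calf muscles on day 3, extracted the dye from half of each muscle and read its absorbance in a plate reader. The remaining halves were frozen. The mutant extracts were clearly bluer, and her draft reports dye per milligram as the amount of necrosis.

Entry of a blood-borne tracer shows that a fibre was permeable, and permeable fibres can live. This applies to albumin-bound Evans blue just as it does to IgG. An extract pools dye from dead fibres, living leaky fibres and the spaces between them, so the draft currently supports only increased permeability.

She should section the frozen halves and image dye, laminin and nuclei throughout, alongside H&E. Working blind, with uninjured references for each genotype, she should mark dye-filled fibres as leaky when they retain normal dimensions, shape and peripheral nuclei and lack surrounding inflammatory cells. Those beset or invaded by such cells count as necrotic. Each count should be expressed as a percentage of all fibres in that animal's section.

There is little evidence on how widely survivable leakage occurs, so she also needs mice collected around day 6. Mature, full-sized fibres with peripheral nuclei in the affected region would argue for survival. A field of small fibres with central nuclei and embryonic myosin would support her original interpretation.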